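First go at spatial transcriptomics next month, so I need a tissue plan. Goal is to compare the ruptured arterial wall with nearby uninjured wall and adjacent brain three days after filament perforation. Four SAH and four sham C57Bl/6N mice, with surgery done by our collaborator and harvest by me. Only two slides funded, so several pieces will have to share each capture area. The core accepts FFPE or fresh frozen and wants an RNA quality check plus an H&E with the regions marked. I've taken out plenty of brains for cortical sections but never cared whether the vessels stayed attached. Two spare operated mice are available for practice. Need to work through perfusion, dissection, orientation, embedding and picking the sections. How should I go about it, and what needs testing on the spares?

Plan to collect the whole intracranial ICA. In C57Bl/6 the filament usually seems to exit where the artery bends just inside the skull, so a block around the bifurcation could miss the rupture. The site varies, so ask your collaborator to perforate a few freshly euthanized mice and trace the filament in place.

I'd use FFPE with a probe-based assay, such as Visium HD, and leave the artery attached to a small block of ventral brain. Paraffin preserves tiny vessels and lets you search serial sections. The wall is only a few cells thick, so 55 µm spots would mix it with clot and brain. Frozen is better if you need non-probe chemistry.

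1. Get the side, filament depth and evidence of bleeding from your collaborator. Shams should have filament insertion without perforation.
2. Perfuse gently with about 10 mL of cold RNase-free PBS, then 20 mL of 4% formaldehyde. Leave the clot alone.
3. Remove the skull cap and fix the brain on its base for about 24 h total. Under a microscope, ease it up, cut the optic nerves and cut each ICA flush with the carotid canal's inner opening, because pulling tears out the rupture site. Keep the skull base.
4. Photograph the base. Trim a block about 3 mm across, keeping the ICA from its cut end through the bifurcation, with ACA and MCA stumps, and ink the proximal corner. Wrap it in HistoGel before processing.
5. Embed for coronal sections, with the targets at equal depth. Four pieces should just fit a 6.5 mm capture area. Put SAH and sham in every area, and keep a map.
6. Cut serial 5 µm sections from the proximal end, staining every fifth to tenth. Look for a break in the elastic lamina with attached thrombus and intact vessel on both sides, and mark rupture, intact wall and brain. Store neighboring sections dry at 4 °C within the core's time limit.

Use the first spare to test vessel retention, orientation and how many sections contain the rupture. If the breach is missing or touches the cut edge, examine the stump in the skull. You may need to decalcify bone and artery together in EDTA, avoiding acid. Use the second for a full rehearsal, including section adhesion and DV200, aiming above 50%, with 30% a usual minimum.

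Getting several ruptures into one plane is the hardest part. If that looks unreliable, embed singly and ask the core to place sections individually. Analyze by mouse, since neighboring spots aren't independent replicates.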